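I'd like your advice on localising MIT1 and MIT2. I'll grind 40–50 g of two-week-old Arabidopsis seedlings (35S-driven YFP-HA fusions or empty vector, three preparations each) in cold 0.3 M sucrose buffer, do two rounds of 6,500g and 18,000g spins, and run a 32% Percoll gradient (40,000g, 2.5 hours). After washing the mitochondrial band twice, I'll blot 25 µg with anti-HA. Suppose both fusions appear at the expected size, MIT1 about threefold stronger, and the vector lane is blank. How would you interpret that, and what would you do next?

On grinding, each fusion travels with the compartment that holds it. Soluble protein stays largely in the 18,000g supernatants, while nuclei and most chloroplasts pellet at 6,500g, taking some mitochondria with them at a cost only to yield. Percoll then separates mitochondria from most remaining thylakoids and light membranes, and washing removes soluble carryover. Full-sized bands and a blank vector lane exclude free tag and antibody cross-reaction.

Some plastid and peroxisomal material will survive, so an overexpressed protein from elsewhere could be detected. However, contaminants should make up roughly a tenth or less of the 25 µg, and both fusions would have to reside mainly in that remainder to overturn the reading. That is unlikely for mitochondrial carrier family proteins recovered consistently after this purification. A second pool in the discarded fractions would, however, go unseen.

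The result supports mitochondrial localisation of both MIT1 and MIT2, without establishing exclusivity. The threefold difference probably reflects transgene expression or fusion stability and, under 35S, says nothing about native abundance. The next step is to blot total extract beside the mitochondria, expecting HA to enrich with a marker such as COXII while plastid, cytosolic and nuclear markers decline. YFP imaging with MitoTracker would reveal additional locations, and protease protection would test inner membrane residence.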